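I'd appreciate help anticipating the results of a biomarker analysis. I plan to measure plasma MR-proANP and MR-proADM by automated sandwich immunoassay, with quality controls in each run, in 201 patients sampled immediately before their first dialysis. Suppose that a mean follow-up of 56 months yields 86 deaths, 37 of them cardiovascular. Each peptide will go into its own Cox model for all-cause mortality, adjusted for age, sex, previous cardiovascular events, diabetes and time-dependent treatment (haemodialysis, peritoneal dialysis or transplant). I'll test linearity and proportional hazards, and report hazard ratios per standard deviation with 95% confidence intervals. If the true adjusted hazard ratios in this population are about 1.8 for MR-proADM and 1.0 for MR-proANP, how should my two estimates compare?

Let's start with what the model relies on. Cox estimates and their intervals rest on large-sample theory, where the sample that matters is the deaths. Could we have too few, so that overfitting distorts the hazard ratios? We have seven coefficients: the peptide, age, sex, cardiovascular history, diabetes and two for treatment. With 86 deaths, that gives about twelve per coefficient. We might see a few percent inflation of the log hazard ratio, turning 1.8 into roughly 1.85, which is far too little to create or erase this contrast. The transplant coefficient may be imprecise, but that should barely affect the peptides. The 37 cardiovascular deaths don't limit an all-cause analysis.

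Next we can ask whether the assays suit this plasma. They were largely developed for people with better kidney function and lower peptide concentrations, and they rely on samples falling within the working range. Our values will be several times normal, and some MR-proANP samples may need dilution. To flatten a real association, though, we would need widespread clipping or analytical noise approaching the spread between patients. That spread is severalfold, against assay imprecision of roughly 5–10%, so this is unlikely. Sampling before the first dialysis also avoids variable removal by the membrane.

For precision, we can take one over the square root of 86, about 0.11, and allow a little for correlation with the covariates. That gives a standard error near 0.12 on the log scale.

So we should expect MR-proADM near 1.8 per SD, with a 95% interval of roughly 1.4–2.3, and MR-proANP near 1.0, with an interval of roughly 0.8–1.3. MR-proADM should almost always be the larger estimate and clearly exclude 1. The MR-proANP interval should include 1 about 95% of the time, while remaining compatible with a modest effect.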